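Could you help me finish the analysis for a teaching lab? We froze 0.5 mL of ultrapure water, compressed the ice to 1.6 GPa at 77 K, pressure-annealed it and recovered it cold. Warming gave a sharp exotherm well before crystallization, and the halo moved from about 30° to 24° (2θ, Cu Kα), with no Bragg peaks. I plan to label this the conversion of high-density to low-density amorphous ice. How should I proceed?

Your sample contains only water, which makes the usual reading sound. Comparing glass transitions becomes necessary when enough solute is present for a densified glass to imitate this conversion by relaxing at a similar temperature. You have no solute to cause that.

Keep your label. Report the heating rate and exotherm onset, integrate the peak for the heat released, and show both diffraction patterns. Results vary somewhat with laboratory and preparation, so check your onset against values for similarly annealed pure water at a comparable heating rate.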